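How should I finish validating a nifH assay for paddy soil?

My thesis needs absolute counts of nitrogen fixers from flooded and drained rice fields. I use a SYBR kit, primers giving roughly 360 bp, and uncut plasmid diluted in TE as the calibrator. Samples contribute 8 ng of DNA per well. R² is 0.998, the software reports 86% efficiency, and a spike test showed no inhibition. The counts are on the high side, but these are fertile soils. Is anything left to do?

Accepted answer: Yes, find out whether your standards amplify as well as your soil does. At this product length, clean plasmid can be the weaker template because there is so little total DNA in the well. Slow standards make samples appear to contain more copies, sometimes by an order of magnitude. Neither R², the 86% nor your spike test rules that out.

You can look today. Export the run with baseline subtraction off, keeping ROX normalization if your machine uses it. Have LinRegPCR find each baseline and draw a line through four to six exponential cycles of log10 fluorescence. The well's efficiency is 100 × (10^slope − 1) percent. Compare plasmid wells with soil wells.

The fix is to add unrelated DNA to everything:

1. Pick a carrier your primers cannot bind. Salmon sperm DNA works, though pUC19 is easier to check. Don't count on BSA to do this job.
2. Cut your standard to linearize it, as circular plasmid may add its own bias.
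3. For each 20 µL, use 10 µL of 2x mix, your optimized primers (usually 0.2–0.4 µM each), 1 µL of carrier at 1 ng/µL, template and water. **That 0.05 ng/µL belongs in the master mix for the whole plate.** If it is only in your TE, weak extracts miss out.
4. Compare 0, 0.025, 0.05 and 0.1 ng/µL using your top and bottom standards and a few typical soils. Settle on the least that gives matching efficiencies between 70% and 110%. More than 0.1 ng/µL can give misleadingly high values, probably by disturbing the baseline.
5. Shift the threshold over a tenfold span and recompute the copies. They should barely move.
6. Make sure the no-template wells stay negative and the melt peaks look as before. If you have genomic DNA of known copy number, measure it both concentrated and dilute.

Only one laboratory's experience backs this, and some kits gain nothing, so keep the zero-carrier wells in that comparison.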